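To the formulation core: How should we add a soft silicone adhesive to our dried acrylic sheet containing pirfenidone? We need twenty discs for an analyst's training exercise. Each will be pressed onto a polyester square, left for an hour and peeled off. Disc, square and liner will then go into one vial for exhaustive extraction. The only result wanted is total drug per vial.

Reply: Your discs will have an internal joint that gets pulled, and a bond that survives assembly can give way under that load, leaving material where nobody measures it. Silicone that is cured separately and laminated onto acrylic can do just this, staying on the surface when the patch comes away. For a wearable patch, we would therefore cure it directly on the thoroughly dried matrix.

To change your number, though, the stray layer would have to carry drug out of the sample. You are extracting everything that it touches. Whether the silicone ends up on the disc or on the square, its drug reaches the same vial.

Ordinary lamination will do. We will cure the silicone separately, roll it onto your sheet and punch the twenty discs.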